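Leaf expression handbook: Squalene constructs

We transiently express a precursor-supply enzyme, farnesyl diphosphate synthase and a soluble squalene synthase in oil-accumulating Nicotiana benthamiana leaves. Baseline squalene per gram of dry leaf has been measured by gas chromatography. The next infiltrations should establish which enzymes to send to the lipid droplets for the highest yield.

Anchor one enzyme per treatment first. Anchored proteins appear to compete for space, so targeting all three may sacrifice yield.

1. Prioritize the enzyme with the most oil-preferring substrate, because it stands to gain most. Squalene synthase is the likely candidate, though its substrate is charged.
2. Choose orientation deliberately. Oily substrates justify trying both directions, but these enzymes should face the cytosol to reach their water-soluble substrates.
3. Test the first enzyme next and the middle one last, since anchoring can also hurt. Keep the others cytosolic so that each effect has one cause.
4. Image the droplets to confirm targeting. Blot gentle lysates after proteinase K treatment, which should digest cytosol-facing cargo.
5. Pair only successful fusions. Include the best single fusion and the unanchored pathway on the same leaves, because beating the baseline alone can conceal a loss.
6. Blot singles and pairs, since falling abundance points to competition.

The evidence is thin and varies between labs. In leaves, co-anchoring can match or slightly exceed a single fusion, so rely on your own comparison in step 5.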